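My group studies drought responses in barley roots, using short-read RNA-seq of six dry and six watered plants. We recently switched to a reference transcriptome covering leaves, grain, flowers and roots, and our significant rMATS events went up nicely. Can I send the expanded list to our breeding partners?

Sent now, it could credit drought with changing splice forms that roots never make. rMATS builds events from the reference, so other organs' isoforms can add both genuine calls and nonexistent structures, and stricter P values remove only some of the latter. Verify each event's two paths separately, using root long reads or split reads at every defining junction, pooled over dry and watered plants. Count both inclusion junctions individually. Keep new calls that pass, report the fraction failing, and confirm breeding candidates by RT-PCR, since this screen is unvalidated.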